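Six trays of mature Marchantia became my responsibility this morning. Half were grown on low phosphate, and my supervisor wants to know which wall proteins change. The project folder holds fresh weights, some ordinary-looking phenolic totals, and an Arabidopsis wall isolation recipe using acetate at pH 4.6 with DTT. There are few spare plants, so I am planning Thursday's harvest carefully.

The step I cannot redo is the first blend. Old thalli can turn an acidic homogenate almost black even with DTT, whatever their phenolic totals suggest. Once oxidized phenolics have latched onto my proteins, a gel filtration column won't rescue them. I need TCEP, a reductant that keeps working in acid, present from the outset.

On Thursday I'll supplement 5 mM sodium acetate, 0.4 M sucrose and 1% PVPP with fresh 10 mM TCEP, 20 mM DTT and protease inhibitors. Then I'll bring the pH back to 4.6, because the hydrochloride salt drags it down. Only then do the thalli go in. Cold blending, sucrose spins, mesh washing, grinding, drying and the calcium and lithium chloride extractions can follow as usual.

Each preparation needs around 35–40 g. I'll rehearse on the oldest spares and hope for a tan extract with crisp, repeatable gel bands. That check matters because TCEP is known to lighten these extracts, but a gain in protein recovery has not been measured.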